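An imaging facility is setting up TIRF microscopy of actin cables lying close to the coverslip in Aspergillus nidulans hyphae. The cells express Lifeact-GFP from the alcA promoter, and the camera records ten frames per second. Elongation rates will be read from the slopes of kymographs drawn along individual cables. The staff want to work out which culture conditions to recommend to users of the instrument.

Most people would start with glycerol for moderate alcA expression. Yet a kymograph slope, length change divided by time, describes actin with Lifeact attached. Lifeact stabilizes filaments, and glycerol provides enough to make that slope roughly six times too low, whatever the optics.

It follows that cells need less probe, although full glucose repression hides the cables. Opposing induction with slight repression solves both problems, so grow and image in 2% threonine with 0.01% glucose. This is not established for TIRF, so test nearby glucose levels and keep the dimmest trackable one.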